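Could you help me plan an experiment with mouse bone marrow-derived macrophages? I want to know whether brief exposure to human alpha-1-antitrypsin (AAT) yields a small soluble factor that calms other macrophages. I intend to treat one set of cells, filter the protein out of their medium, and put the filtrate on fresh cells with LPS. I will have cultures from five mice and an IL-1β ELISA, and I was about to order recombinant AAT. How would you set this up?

Most people would buy a convenient AAT and match its protein concentration and buffer to an existing protocol. That can lose the entire effect. With human peripheral blood mononuclear cells (PBMCs), filtrate made with native Zemaira cuts LPS-induced IL-1β release by about a quarter to a half. Recombinant AAT, affinity-purified AAT, Prolastin and oxidized Zemaira yield no detectable reduction. You will need to check whether mouse macrophages behave similarly, but start with the material that works in human cells.

1. Exchange native Zemaira into PBS and keep it away from oxidants.
2. Give the producer cells 4 mg/ml for 30 minutes in serum-free RPMI.
3. Alongside them, incubate cells with PBS alone, and incubate AAT without cells.
4. Pass every supernatant through a 3 kDa filter, since intact AAT lowers IL-1β by itself.
5. Culture fresh cells in each filtrate with 1 µg/ml LPS for six hours, using replicate wells, and measure secreted IL-1β.
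6. Include human PBMCs as a reference. Mouse macrophages often release little IL-1β with LPS alone, so confirm that you have a signal to suppress. Adding ATP would change the question, as ATP-triggered release is inhibited by oxidized rather than native Zemaira.
7. Examine the cell-free control first, and fix carryover if it suppresses release. Then look for a consistent drop below each mouse's PBS control that exceeds replicate scatter.

Zemaira probably owes its activity to a free thiol at Cys232, although some other oxidation-sensitive feature could account for it. A high thiol reading therefore cannot qualify your recombinant protein. If you still want that product, pilot it beside Zemaira in cells from several mice, with its own cell-free control, and adopt it only if it passes. For the first experiment, order Zemaira.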